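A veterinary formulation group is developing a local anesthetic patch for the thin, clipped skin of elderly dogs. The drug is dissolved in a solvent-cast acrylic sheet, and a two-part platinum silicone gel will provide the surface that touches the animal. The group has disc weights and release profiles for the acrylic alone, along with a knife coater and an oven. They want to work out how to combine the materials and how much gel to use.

Begin with what happens during a peel measurement. The pull passes through the acrylic, across its boundary with the silicone, and on to the skin. Clean removal requires the inner boundary to hold better than the outer one. Yet cured gel is designed to let go of surfaces it is pressed against, which probably explains why laminating it to acrylic gives a weak bond. A liquid can wet and anchor before crosslinking. It follows that the silicone should be applied uncured and set on the matrix.

That choice puts the platinum catalyst beside possible inhibitors. Thorough drying reduces the solvent it meets, and a thicker coat plausibly dilutes whatever migrates in. These requirements give the procedure.

1. Dry a uniform matrix to under 1% residual solvent. Try 80 °C for one hour, and measure what remains.
2. Cool the sheet and secure it face up on a flat, heat-tolerant carrier.
3. Combine the silicone parts 1:1 and degas. Use the mixture within about 30 minutes at 25 °C.
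4. Spread it with a knife wider than the matrix, targeting 15–20 mg/cm². A coat of 10 mg/cm² leaves little margin against incomplete cure.
5. Cure at 80 °C for 20 minutes.
6. Punch equal coated and uncoated discs. Since their masses differ by the silicone, area weight = (coated mass − uncoated mass) / area. A 2 cm² disc should gain 30–40 mg. Adjust the gap accordingly.
7. Roll on a low-density polyethylene liner and cut the patches.
8. Press samples onto a test surface and peel them off. If gel smears or stays behind, revisit drying, thickness and cure.

This reasoning rests on limited experience with another drug. The group must check that its anesthetic tolerates the heat, does not evaporate and permits curing, then compare release with the existing profiles.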